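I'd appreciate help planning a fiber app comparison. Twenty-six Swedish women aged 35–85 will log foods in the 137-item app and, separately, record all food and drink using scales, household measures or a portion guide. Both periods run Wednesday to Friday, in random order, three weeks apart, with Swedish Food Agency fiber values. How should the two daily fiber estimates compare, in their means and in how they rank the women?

I'll start with what the two methods share. They use the same fiber values and the same weekdays, and random order balances any learning or fatigue. That leaves food coverage, portion estimates and real differences between the two weeks as the main sources of disagreement.

My first worry is that some women will under-report in the reference record. If everyone missed a similar fraction, its mean would fall but the ranking would survive. To scramble the ranking, omissions would have to vary between women by several grams of fiber a day, against a between-woman spread that I'd put roughly at 5–7 g. Snacks, sweets and drinks are the easiest things to omit, and they carry little fiber compared with bread, porridge, fruit and vegetables. I'd expect a small effect, although shared under-reporting means agreement wouldn't prove absolute accuracy.

Next I wonder whether 137 items are enough. Fiber comes mostly from a limited set of staples, so a list built for the purpose should capture most of it. Missing foods and standard portions could plausibly shift the mean by a gram or two.

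The larger limitation is that the methods cover different days. Three-day averages fluctuate by several grams, so even two perfect records taken three weeks apart would rank the women somewhat differently. This lowers the correlation without systematically shifting either mean.

So I'd expect similar means, probably around 20 g a day and within roughly 2 g of each other, with a moderate positive correlation of roughly 0.5–0.7. High and low consumers should mostly stay toward their respective ends, while women in the middle swap places, and some individual differences will reach 5–10 g. I'd go ahead, reporting the paired mean difference, a rank correlation and Bland–Altman limits.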